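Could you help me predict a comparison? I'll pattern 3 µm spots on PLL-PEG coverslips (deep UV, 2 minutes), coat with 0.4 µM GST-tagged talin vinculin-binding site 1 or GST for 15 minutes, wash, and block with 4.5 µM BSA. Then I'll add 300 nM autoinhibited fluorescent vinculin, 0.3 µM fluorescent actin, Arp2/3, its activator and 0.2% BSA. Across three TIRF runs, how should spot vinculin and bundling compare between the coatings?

TIRF reports fluorescent material near the glass, whether specifically bound or merely adsorbed. UV-exposed spots are adhesive, so vinculin could stick without talin. However, coating and BSA blocking should occupy most of that surface, and the GST spots share the same background. Adsorption would have to rival high-affinity binding to a dense ligand layer to hide the difference, which is unlikely.

Bright actin could also mimic bundling, because Arp2/3 generates dense branches and overlapping filaments. Without vinculin activation, both coatings would show a similar branched meshwork. That could confuse total intensity, but should not produce persistent, aligned cables several times brighter than single filaments on only one coating.

Autoinhibition is unlikely to prevent recruitment. The isolated talin site is already exposed and needs no stretching. It binds the vinculin head and favours release of the tail, assisted by actin filaments, allowing clustered vinculin to capture and link filaments.

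The talin-coated spots should therefore show clearly more vinculin and more actin bundling across the three runs. GST spots should show near-background vinculin and few bundles, although branched actin will still form and may drift into view.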